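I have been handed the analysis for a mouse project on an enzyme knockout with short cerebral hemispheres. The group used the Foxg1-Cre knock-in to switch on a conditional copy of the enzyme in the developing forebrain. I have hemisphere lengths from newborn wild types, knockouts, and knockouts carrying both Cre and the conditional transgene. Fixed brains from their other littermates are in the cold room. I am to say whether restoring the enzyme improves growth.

Most people would start by comparing the re-expressing pups with plain knockouts. But this Cre replaces one copy of Foxg1, which the forebrain needs for growth, so I must treat it as a second mutation. If it shrinks the knockout brain further, a real benefit from the enzyme might only bring the length back to the plain knockout value.

I need those stored littermates. I will find knockouts with one Cre allele and no conditional transgene, and measure them blind. With their mean as D, the re-expressing mean as R, and wild type as W, my estimate is R − D with a confidence interval that accounts for litter. The share of the deficit recovered is (R − D)/(W − D).

I don't know whether Cre modifies this knockout, so I will also compare D with plain knockouts. Transgene-only knockouts will test for leak. Any partial gain might just offset the Cre allele's harm, which calls for an independent forebrain driver. Without D, I cannot write that the enzyme had no effect.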